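How can damaged tissue pass a health check? Tiny cartilage spheres thawed straight into serum-free medium can lose their outermost cells, probably from the sudden fall in surrounding protein. The living core is so much larger that overall survival still looks respectable.

Kidney cells without the protein Rac1 can pass a check too. A regulator of contraction runs high as they approach division, yet whole-culture extracts barely register it. Each time, the unaffected majority speaks for everyone.

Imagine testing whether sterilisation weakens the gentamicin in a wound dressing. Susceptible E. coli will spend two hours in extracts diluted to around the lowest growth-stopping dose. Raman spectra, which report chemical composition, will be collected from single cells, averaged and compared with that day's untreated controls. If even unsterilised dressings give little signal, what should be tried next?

Here again one number stands for a crowd, and will muffle whatever only some members do. About half the bacteria look unchanged at such doses, like the cartilage core. The remainder have a known peculiarity: they can shift in opposite directions on the same spectral peaks, cancelling much of what is left. A workable assay could be abandoned as insensitive.

These groups can't be picked out beforehand by position or timing, so reanalyse the individual spectra. Subtract the control average from each. Using untreated and inhibited reference cells, train a classifier that draws curved boundaries, such as a radial-kernel support vector machine. Then take a majority of five cells per dilution, and compare where the verdict flips for sterilised and unsterilised dressings.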